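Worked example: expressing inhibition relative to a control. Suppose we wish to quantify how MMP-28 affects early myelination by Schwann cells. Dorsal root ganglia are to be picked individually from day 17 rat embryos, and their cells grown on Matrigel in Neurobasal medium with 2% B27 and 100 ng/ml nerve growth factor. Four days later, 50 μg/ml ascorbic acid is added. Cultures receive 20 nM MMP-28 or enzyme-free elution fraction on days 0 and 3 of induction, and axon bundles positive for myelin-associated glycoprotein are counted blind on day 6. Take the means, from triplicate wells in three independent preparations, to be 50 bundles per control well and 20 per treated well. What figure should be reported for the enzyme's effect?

Oligodendrocytes also make myelin-associated glycoprotein, so could they be contributing to the count? They would have to come from spinal cord tissue, and picking ganglia individually leaves very little of that. A few stray cells, shared between both groups, could not account for a difference of 30 bundles in 50, so we can attribute the counts to Schwann cells.

The enzyme-free elution fraction provides the baseline. Treated wells reach 20/50 = 0.40, or 40% of control, and inhibition is (1 − 0.40) × 100. We report that 20 nM MMP-28 reduced early myelination, measured as positive bundles on day 6, by **60% relative to control** (three independent preparations).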